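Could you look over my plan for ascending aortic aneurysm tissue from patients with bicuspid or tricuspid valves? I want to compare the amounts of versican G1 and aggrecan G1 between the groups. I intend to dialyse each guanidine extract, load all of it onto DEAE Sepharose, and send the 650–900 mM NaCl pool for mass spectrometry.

Hold back an aliquot of each dialysed extract before loading. In aneurysmal aorta, both G1 domains give less signal in the high-salt pool than in the extract, even though proteoglycans are enriched overall. The column separates out versican's cleaved G1 fragment, and probably aggrecan's too, so a valve group with more cleavage could seem to contain less G1. Deglycosylate the aliquots, digest them with trypsin, and report domains separately, since whole-protein values can hide the loss. Base your valve comparison on G1 in those unfractionated aliquots.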